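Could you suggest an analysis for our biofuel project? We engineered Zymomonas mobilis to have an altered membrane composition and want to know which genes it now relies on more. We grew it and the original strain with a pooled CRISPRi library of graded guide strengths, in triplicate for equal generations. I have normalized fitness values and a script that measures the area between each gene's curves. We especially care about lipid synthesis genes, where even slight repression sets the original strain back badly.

Your script could miss those lipid genes. With both strains near maximum depletion across most guides, increased dependence shows only under the lightest repression and encloses little area.

1. Fit each curve with its starting height unconstrained, and run your area calculation.
2. For all genes, also compute engineered minus original fitted fitness at a predicted strength of zero. Negative values indicate greater reliance.
3. Estimate 95% intervals for both quantities, including replicate variation, and call hits wherever one excludes zero.
4. Combine the two lists in full, keeping zero-strength hits even when their area is negligible.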